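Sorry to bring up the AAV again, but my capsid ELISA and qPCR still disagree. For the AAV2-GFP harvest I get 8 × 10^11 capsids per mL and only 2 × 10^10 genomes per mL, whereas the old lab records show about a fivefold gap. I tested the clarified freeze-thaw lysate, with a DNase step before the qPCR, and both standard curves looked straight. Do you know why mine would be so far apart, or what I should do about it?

My best bet is that the qPCR is under-reading in crude lysate, which straight standard curves wouldn't reveal. Your numbers imply 2.5% full capsids against the old 20%, though check whether those records used purified virus, since iodixanol removes many empties.

Run the lysate at 1:100, 1:1,000 and 1:10,000, with a plasmid spike added after DNase inactivation, and take an old prep of known titre through both assays. If the corrected titre rises with dilution or the spike reads low, you have inhibition, so dilute further or column-purify the DNA.

If the old prep also reads low, suspect genome recovery or the standard. Stop the DNase with EDTA before heating, digest with proteinase K at 56°C for an hour, then inactivate at 95°C for 10 minutes. Use a freshly quantified, linearised standard and GFP primers, as ITR primers with a supercoiled standard could have inflated the old titres.

If those checks pass and the ELISA dilutions agree, you probably do have mostly empty capsids. Check the transfer plasmid's ITRs with a SmaI digest, and if they're damaged, regrow a verified clone in a stable strain at 30°C. If they're intact, recheck your plasmid ratios, starting at equimolar. An iodixanol gradient can still enrich the full particles from this harvest.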